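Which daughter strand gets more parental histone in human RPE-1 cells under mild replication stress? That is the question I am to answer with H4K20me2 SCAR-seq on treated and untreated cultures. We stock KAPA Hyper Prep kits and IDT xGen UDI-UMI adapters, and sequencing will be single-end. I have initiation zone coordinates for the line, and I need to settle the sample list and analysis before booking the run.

My answer is a direction, so everything rests on the sign. Single-end SCAR-seq libraries made with this kit and these adapters appear to report the complement of the nascent strand. I could get a convincing curve of the right height and name the wrong daughter strand.

I don't know which way stressed cells should lean, so comparing them with fork direction can't orient me. Nor can a flat untreated profile or matching replicates, since both survive a reversal. The reference I can rely on comes from mouse embryonic stem cells, where the MCM2-2A mutation sends parental H4K20me2 strongly to the leading strand. My cells are human, but the concern lies in the library workflow, so I will budget for a flip and test it with that mouse material.

First, I will obtain MCM2-2A cells and prepare their H4K20me2 library alongside mine, with the same strand recovery, kit, adapters and sequencing.

Second, I will map each species to its own genome with identical strand-handling settings. With F and R as the forward and reverse mapped signals, I will calculate (F − R)/(F + R), leaving out any sign correction.

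Third, I will average the control around mouse initiation zones. It should lie below zero on the left and above zero on the right. If it does, the formula stays.

Fourth, if it is the mirror image, I will first try multiplying by −1, which gives (R − F)/(R + F), for the control and the human samples handled with it. That expression is already flipped, so negating it again downstream would restore the error.

Finally, I will draw the control with the script that makes the finished figures. When it shows leading-strand bias there, I will read the RPE-1 profiles under that same convention.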